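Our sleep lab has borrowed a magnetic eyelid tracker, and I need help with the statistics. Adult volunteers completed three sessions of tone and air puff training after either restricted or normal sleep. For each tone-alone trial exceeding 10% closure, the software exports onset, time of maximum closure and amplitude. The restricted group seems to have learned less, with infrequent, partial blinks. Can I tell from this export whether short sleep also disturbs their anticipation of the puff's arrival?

You can test it, provided the groups have blink sizes in common. Check by plotting the amplitude column against both time columns, and look for tiny closures landing anywhere in the trial. Such chance movements pass a 10% cutoff and are overrepresented in people who learn little, so ordinary means could wrongly blame sleep loss for shifted onsets and peaks.

Use `latency ~ sleep + amplitude + factor(session) + (1|person) + (1|person:session)` as your headline analysis for each measure, keeping one row per trial. Publish the version lacking amplitude beside it, as tiredness might really affect both strength and timing.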